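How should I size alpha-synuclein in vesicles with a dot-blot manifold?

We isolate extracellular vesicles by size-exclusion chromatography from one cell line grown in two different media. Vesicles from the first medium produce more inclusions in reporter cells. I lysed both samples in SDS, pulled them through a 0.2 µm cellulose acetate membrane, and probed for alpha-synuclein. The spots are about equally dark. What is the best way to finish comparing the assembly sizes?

The natural next move is a dilution series on the filter, perhaps backed by SDD-AGE. Both share a blind spot. They expose assemblies to SDS, and surviving small oligomers pass through the filter or resolve badly in agarose. Equal spots can hide quite different cargoes.

Cross-link first instead. Take 10 µL of unlysed vesicles in PBS, matched for alpha-synuclein, and add 5 µL of fresh 0.015% glutaraldehyde to reach 0.005%. Allow 15 minutes at 37°C, then add 1 µL of 1 M Tris-HCl, pH 8. Only now denature in SDS. Immunoblot a full-length 4–12% Bis-Tris gel and compare how the signal divides among monomer, oligomer bands, and heavier material in replicate isolations.

Include vesicles from cells with only soluble alpha-synuclein, plus their lysate. The vesicles may smear without any aggregation, and the lysate will not warn you of that.

These conditions rest on limited experience with another protein, so titrate until oligomers show while the soluble lysate stays monomeric. Also count particles, since one medium might simply yield more vesicles.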